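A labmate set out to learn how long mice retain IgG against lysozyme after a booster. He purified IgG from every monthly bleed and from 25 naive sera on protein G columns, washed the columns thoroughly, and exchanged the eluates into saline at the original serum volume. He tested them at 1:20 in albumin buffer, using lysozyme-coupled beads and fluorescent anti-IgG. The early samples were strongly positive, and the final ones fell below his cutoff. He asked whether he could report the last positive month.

He can, and his routine analysis is appropriate.

Late negatives deserve suspicion when beads are incubated in fresh or promptly frozen serum. Active complement can then obstruct the secondary and reduce signals roughly two- to tenfold, so weak samples disappear while strong ones remain positive. The remedy there is to heat serum at 56°C for 30 minutes and test at low dilution against heated negatives. Results with that treatment vary between laboratories, so anyone using whole serum should check it with paired aliquots.

His beads, however, met purified IgG. The working complement system was washed away on the columns, and the albumin buffer does not replace it. Heating would have nothing useful to inactivate, so he should proceed as usual.

1. Confirm that the positive control passed, enough beads were counted, and antigen-free beads stayed near background.
2. Check that IgG recovery was comparable across preparations, so that a poor elution is not mistaken for a declining response.
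3. Take the median fluorescence for each well and average the replicates.
4. Calculate the cutoff as the mean plus three standard deviations of the 25 naive preparations, which were purified and diluted in the same way as the samples.
5. Apply that cutoff to every month, and repeat any borderline measurements.
6. For each mouse, record the last positive bleed and the following negative one. Detectability was lost somewhere within that interval. Any mouse still positive at its final bleed should be reported as positive for at least that long.

His report should describe the late samples as having no lysozyme-specific IgG detected under these conditions, since antibody could persist below the assay's limit. It should also confine the conclusion to IgG, which is what he isolated and measured. With those ordinary qualifications, he can write up the result from the plates he has already run.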